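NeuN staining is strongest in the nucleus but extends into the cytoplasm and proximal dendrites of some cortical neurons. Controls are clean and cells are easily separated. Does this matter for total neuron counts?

No, that's normal NeuN staining, and you can go ahead and count. NeuN is the splicing regulator Rbfox3, which has both nuclear and cytoplasmic isoforms, so label often extends into the cell body and proximal dendrites, especially in large pyramidal neurons. With clean controls and well-separated cells, there's no reason to change the protocol.

Just make sure your counting rules don't favor the larger, more conspicuous cells.

- Count each neuron once by its nucleus, using a consistent point such as the top of the nucleus coming into focus. Ignore stained cytoplasm or dendrites with no nucleus in the section. A DAPI or light Nissl counterstain settles doubtful profiles.
- Include pale neurons as well as dark ones, since intensity varies with cell type and fixation. Set the criterion beforehand and count blind to group.
- For a true total, use the optical fractionator, because simple profile counts overrepresent large nuclei. A reasonable start is 10 to 12 evenly spaced sections with a random start, about 200 to 300 counted cells per region per animal, and a coefficient of error below 0.1.
- Measure the mounted thickness before choosing disector height. Sections cut at 50 µm often shrink to around 20 µm after dehydration, which accommodates a 10 to 12 µm disector with guard zones of at least 2 to 3 µm.
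- If counting is automated, segment nuclei on DAPI and score NeuN within them, so that dendrites don't become extra objects. Compare a few fields from each group against manual counts.

Before the full run, focus through a couple of sections to confirm that neurons in the middle are labeled as well as those near the surfaces. Incomplete penetration is an easy way to undercount in otherwise good material. If the center is pale, extend the primary incubation to 48 to 72 hours at 4 °C with about 0.3% Triton X-100.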